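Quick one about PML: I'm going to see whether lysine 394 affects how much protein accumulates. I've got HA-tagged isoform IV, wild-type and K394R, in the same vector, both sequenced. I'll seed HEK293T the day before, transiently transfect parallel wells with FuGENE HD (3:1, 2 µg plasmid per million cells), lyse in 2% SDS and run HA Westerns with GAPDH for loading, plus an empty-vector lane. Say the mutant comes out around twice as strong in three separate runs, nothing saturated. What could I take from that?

Your cells first have to take up the DNA, and GAPDH won't tell you whether both wells received the same amount. Could uptake alone give you this result? It would have to favour the mutant about twofold on three separate occasions. Parallel HEK293T wells given the same backbone, dose and FuGENE ratio usually differ by more like tens of percent, as a rough estimate, and in no consistent direction. A poor or misquantified wild-type prep could carry a bias across runs, but twofold would take a substantial defect, which is unlikely with comparably prepared and measured DNA. A fresh pair of preps or a little cotransfected GFP would be an easy confirmation.

Once expressed, PML assembles into nuclear bodies and becomes SUMO-modified, with much of it poorly soluble. With a mild lysis buffer, a mutant that simply extracted better could look more abundant. Your 2% SDS dissolves that pool and rapidly inactivates the enzymes that would alter it, so the blot should reflect what the cells held at harvest. Include the slower-migrating HA species when you quantify, so that you count modified PML too.

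You could reasonably conclude that K394R raises steady-state PML-IV about twofold when overexpressed in HEK293T, so lysine 394 does influence accumulation in this setting. Slower degradation through loss of a ubiquitination site is a plausible explanation, but you would need a chase and a ubiquitination assay to claim that mechanism.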